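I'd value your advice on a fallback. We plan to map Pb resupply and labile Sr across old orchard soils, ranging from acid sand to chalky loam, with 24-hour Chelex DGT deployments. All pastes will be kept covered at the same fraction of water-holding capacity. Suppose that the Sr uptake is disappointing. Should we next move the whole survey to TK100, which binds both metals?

Dry pastes are the first thing most people blame for low uptake, but yours will be uniformly wet and covered. The risk lies in replacing the binder, because that also changes what enters the soil in exchange for metal. Whatever enters may release more of one analyte, even while you solve the problem with the other.

With TK100, protons enter, and they probably bring sorbed Pb into solution. Expect Pb values some three to ten times those from Chelex, with the sand probably worst affected and the chalk not necessarily spared. Your map would show hotspots partly of the sampler's making.

Move only the Sr. Chelex can read it about 5–30 times lower, probably because competing cations displace it, so TK100 is the right next step. Deploy both resins on each soil under the same conditions, and draw the Pb resupply map from Chelex alone. No single conversion factor would recover it from TK100 across such different soils.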